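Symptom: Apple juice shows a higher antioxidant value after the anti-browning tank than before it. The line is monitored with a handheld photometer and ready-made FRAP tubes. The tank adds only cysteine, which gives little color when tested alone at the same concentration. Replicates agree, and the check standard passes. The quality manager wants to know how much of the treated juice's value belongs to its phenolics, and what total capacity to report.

The likely cause is assay bias from measuring a thiol and phenolics together. At twofold molar excess, a thiol can roughly double a phenol's FRAP signal, and certain pairs approach fivefold. Subtracting the cysteine-only tube misses this, while allowing one or two extra electrons per cysteine tends to undercorrect. The rise is no evidence of biological synergy.

1. Confirm the cause. Test untreated juice, cysteine and their mixtures at several ratios, keeping each component's final concentration the same alone and mixed. Using blank-corrected readings, calculate 100 × (mixture − sum)/sum. A large positive value shows the interference.

2. Measure the phenolics by adding mercury(II) acetate to the sample before it meets the FRAP reagent. Use about 2.5 moles per mole of thiol. This removes both cysteine's own signal and the interaction. Mercury is highly toxic, so work in a laboratory away from food production and dispose of the tubes as hazardous waste.

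3. If residual thiol is unknown, try a series of mercury doses and select the plateau where the liquid remains clear. Below one equivalent, masking is incomplete. Above 2.5, turbidity develops. Either raises the reading.

4. Verify that mercury does not shift the blank, and that a masked phenol and cysteine standard reads within about 10% of the phenol alone.

5. Measure total capacity on unmasked juice by CUPRAC. Mix 1 mL each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate with 2 mL of diluted juice. Wait 30 minutes and read at 450 nm. Simple mixtures should be additive within about 5%.

6. If the product contains appreciable protein, do not rely on mercury. Run CUPRAC with pH 7 urea buffer in place of ammonium acetate to prevent precipitation, and expect somewhat looser additivity.

These estimates rest on a few pure compounds, with FRAP read at six minutes and room temperature. Use steps 1 and 4 to establish what holds for your juice and photometer.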